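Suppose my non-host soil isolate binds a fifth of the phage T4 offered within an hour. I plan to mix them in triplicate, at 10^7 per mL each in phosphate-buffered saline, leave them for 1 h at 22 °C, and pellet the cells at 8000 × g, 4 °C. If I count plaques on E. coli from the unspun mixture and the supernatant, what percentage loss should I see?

Bound phages pellet with the cells, so the supernatant should retain four fifths of the unspun titre, provided bound particles can still form plaques when plated.

Could free T4 disappear too? Clumping is unlikely at this dilution in saline, and small clumps would lower both counts alike. Free T4 sediments at roughly 0.3 mm per minute under your conditions, so a two- or three-minute spin, enough to pellet the cells, removes only a few percent. Keep it that brief, since a long spin in a small tube would remove more.

You should see about a 20% loss, such as 200 plaques falling to 160.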